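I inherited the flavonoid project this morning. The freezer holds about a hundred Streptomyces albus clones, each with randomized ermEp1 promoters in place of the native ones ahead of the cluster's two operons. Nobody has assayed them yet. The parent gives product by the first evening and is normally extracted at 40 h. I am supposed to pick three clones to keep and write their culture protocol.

My first thought was to extract everything at 40 h, but that time belongs to the native promoters. “Constitutive” doesn't promise an early start. These clones could begin half a day behind and still be producing on day four, so I might throw away the best one. I'll screen at about 90 h.

Then the shortlist and parent go into triplicate flasks. I need product and dry weight every 12 h to at least 96 h, plus 16, 20 and 28 h to bracket onset. Anything still climbing stays on the shaker, and each protocol gets its own harvest time. The delay is hardly established across clusters, so these curves will be my check.

Could I just keep the strongest promoters? No, because pushing both operons hard can reduce yield. I'll build single swaps to examine balance. For timing and strength, I'll run native and synthetic reporter fusions alongside the flasks, subtract the promoterless signal, divide by dry weight and confirm with cluster RNA. The three keepers will be chosen on product.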